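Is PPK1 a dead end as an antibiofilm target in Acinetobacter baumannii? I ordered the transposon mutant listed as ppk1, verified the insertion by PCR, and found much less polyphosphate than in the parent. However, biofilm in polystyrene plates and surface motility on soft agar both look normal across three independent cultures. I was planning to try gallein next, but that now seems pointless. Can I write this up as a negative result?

Not yet, because this species has two PPK1s, plus a PPK2. You probably have the PPK1B mutant, which loses polyphosphate but keeps both behaviors. Disrupting PPK1A impairs both while barely affecting polyphosphate.

Search your genome by protein similarity and identify the copy you hit. Then assay a mutant of each, **including any with normal polyphosphate**. Try a combined mutant if none shows a defect. Match passage histories, using translucent cells for biofilm and opaque cells for motility.

Gallein inhibits all three enzymes, so give every strain gallein or vehicle. Around 100 micromolar is a starting point, subject to your dose-response and growth curves. Fit phenotype = genotype + treatment + genotype × treatment by two-way ANOVA with Tukey comparisons. The responsible copy's mutant should match the treated parent and show no additional decline, provided the assay has room to fall. Confirm it by complementation.

The evidence comes from one strain and other labs' results are mixed, so check yours before concluding anything about the family.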